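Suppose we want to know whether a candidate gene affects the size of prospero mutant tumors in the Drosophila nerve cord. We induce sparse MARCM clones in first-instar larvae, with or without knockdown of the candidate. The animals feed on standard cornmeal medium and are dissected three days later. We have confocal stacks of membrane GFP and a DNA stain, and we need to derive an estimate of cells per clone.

A clone of N cells yields G = fN green cells, where f is the fraction expressing detectable reporter. That fraction drops when late-induced neuroblasts spend about a week in larvae unable to pupariate, becoming quiescent-like and losing GFP. They must then be found by Miranda staining.

Here, induction is early and the chase lasts three days on normal food, so the clones are young and growing. Thus f is close to one, and N is approximately G. Count the nuclei inside each GFP outline and compare genotypes, treating animals as replicates.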